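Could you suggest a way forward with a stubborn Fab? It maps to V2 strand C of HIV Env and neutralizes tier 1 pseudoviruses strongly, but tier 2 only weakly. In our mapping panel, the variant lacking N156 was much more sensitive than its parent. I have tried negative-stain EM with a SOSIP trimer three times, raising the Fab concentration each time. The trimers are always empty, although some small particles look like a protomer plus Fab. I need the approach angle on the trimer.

Change the antigen to an N156Q trimer, leaving its other stabilizing mutations in place. The N156 glycan helps hold the apex shut, and your neutralization pattern suggests that the antibody prefers it loosened. It may need occluded-open Env, where the protomers have turned outward but remain assembled, with V1V2 still over V3. Extra Fab does little while a neighbor blocks the epitope, and those bound protomers do not prove that binding breaks trimers.

1. While the construct is being made, reconstruct your small Fab-protomer particles. Overlay the map on closed and occluded-open models. Clashes with a neighbor in the closed model alone would support this plan.
2. Leave N160 intact, since removing it can weaken such antibodies.
3. Measure the mutant's PGT145 binding before choosing a column. Some N156 mutants largely lose that binding and give more non-native particles. If binding is good, use PGT145 affinity and size exclusion. If it is poor and your Env binds 2G12, consider 2G12 affinity and size exclusion.
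4. Whichever you use, verify by EM that the purified protein consists of intact trimers.
5. Start with 10 µg of trimer and 36 µg of Fab in 100 µL, overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.
6. Fit both trimer models to the new map. Trust the approach angle if your protomer reconstruction docks with the same angle and epitope.
7. Image the matched parent with Fab to test what the glycan contributes, and the mutant alone to look for spontaneous opening. The complex by itself cannot tell you whether the Fab captures or induces the open state.

Bound trimers may go from absent to obvious, but support comes from only a few antibodies at low resolution, and strain may matter too. If yours stay empty, move N156Q into another Env and repeat the binding and integrity checks.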